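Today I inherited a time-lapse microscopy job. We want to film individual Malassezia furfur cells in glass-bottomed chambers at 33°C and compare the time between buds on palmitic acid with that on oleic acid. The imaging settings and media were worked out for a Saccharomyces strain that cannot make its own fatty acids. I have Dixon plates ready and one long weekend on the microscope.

The imaging settings may transfer, but I must check how the media deliver the fat. Saccharomyces recipes often rely on Brij-58, and lipid-starved M. furfur does not grow in it on either of my acids. A microscope will not change that. Unstarved cells might manage a few buds on lipid brought from the plate, and I could end up timing those.

So the chambers will contain minimal medium with 1% Tergitol NP-40 and 1 mM acid, diluted from warmed, filtered tenfold concentrates. Nonidet P-40 is not the same reagent. Both acids support efficient growth in Tergitol, which supports none unaided, so sustained budding can be credited to the acid. Tween would bring its own mixture of chains.

Three days beforehand, I will pick cells into water and set them shaking at 33°C, at about 5 million per ml, in minimal medium free of fat and detergent. Roughly a quarter may die, so some cells will never bud. One chamber gets Tergitol only, and another gets Dixon medium, where growth should restart in about a day. I must also rewarm the palmitic stock and avoid scoring aggregates as buds.

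Little is known about variation among strains. I will therefore try both detergents in tubes, with and without palmitic acid, before using my booking.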